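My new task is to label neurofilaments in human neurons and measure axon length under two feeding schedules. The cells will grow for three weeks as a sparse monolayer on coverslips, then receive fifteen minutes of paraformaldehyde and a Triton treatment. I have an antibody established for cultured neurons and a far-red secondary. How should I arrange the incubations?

An externally applied probe must find an internal target, and any obstacle between them can make the response look falsely small. Zebrafish embryos reportedly respond less to water-dissolved dorsomorphin inside their egg envelopes, probably because less drug gets through. Neurofilament staining can suffer in thick, long-fixed human brain, where deep axons may appear only after repeated 72-hour rounds of fresh antibody.

But what would the obstacle be here? A sparse monolayer has no overlying tissue, and detergent will have opened the membranes. Every axon will lie directly in the antibody solution.

I will block, incubate once overnight at 4 °C at the recommended dilution, wash, and give an hour of secondary before mounting and tracing.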